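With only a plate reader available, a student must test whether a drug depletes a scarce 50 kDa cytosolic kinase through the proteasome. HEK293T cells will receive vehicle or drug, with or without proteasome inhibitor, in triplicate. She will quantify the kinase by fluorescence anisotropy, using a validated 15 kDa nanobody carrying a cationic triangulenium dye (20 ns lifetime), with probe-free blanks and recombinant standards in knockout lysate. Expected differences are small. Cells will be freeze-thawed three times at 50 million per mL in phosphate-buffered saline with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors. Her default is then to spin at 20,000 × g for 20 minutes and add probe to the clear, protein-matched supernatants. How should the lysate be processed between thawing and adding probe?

I need anisotropy to report only nanobody binding to kinase. The free probe should tumble in about 6 ns and the complex in about 25 ns, so a 20 ns lifetime suits the job. It also makes probe stuck to anything larger look strongly bound.

Blanks should handle autofluorescence and residual scatter, while protein matching and lysate standards should cover bulk viscosity. Triton at 0.01% is just below its critical micelle concentration, and cell lipids will take some up, so micelles worry me little.

The dye itself is a flat aromatic cation, well suited to binding nucleic acids. At roughly 10 to 20 pg of RNA per cell, this lysate could contain 0.5 to 1 mg/mL, or millimolar nucleotide against presumably nanomolar probe. Even weak binding would matter, and physiological salt won't necessarily prevent stacking. Would the spin remove it? Most chromatin should pellet, but tRNA and many ribosomes, held together by the magnesium, will stay in a perfectly clear supernatant.

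Probe-free blanks cannot see that binding. Knockout standards correct for it only if every sample has the same accessible nucleic acid, and matching protein doesn't ensure that. The drug or proteasome inhibitor could alter RNA content or ribosome state enough to mimic or hide a small change in kinase. Validating the nanobody's specificity doesn't settle this either.

Digestion should remove the problem, since dye associated with tiny fragments would barely slow the probe. The magnesium is already there, although the saline calls for a salt-tolerant enzyme.

I would therefore digest every thawed lysate, including the standards' lysate, with a salt-tolerant DNA/RNA nuclease for about 30 minutes in the cold, using EDTA-free protease inhibitors. I would then spin as planned, match protein and add probe. I would confirm once in knockout lysate that further digestion no longer lowers the probe's anisotropy.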